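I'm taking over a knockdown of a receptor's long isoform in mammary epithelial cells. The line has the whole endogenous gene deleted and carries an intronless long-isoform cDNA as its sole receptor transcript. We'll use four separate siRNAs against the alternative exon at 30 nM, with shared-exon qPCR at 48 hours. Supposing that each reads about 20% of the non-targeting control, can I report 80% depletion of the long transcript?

I'd be inferring the level of one form from a signal common to several. That can go wrong because a gene's other products often shift when one is suppressed, possibly through compensation. In cells with several isoforms, each siRNA may raise or lower the unmatched ones, usually less than the target, and I'd have to measure them all.

But there must be a sibling present to shift. With the endogenous gene gone and only one transcript supplied, this line has none. The shared exon is shared only in the annotation, and every copy that I amplify comes from the long form.

I'll use the planned assay, normalise to our usual reference genes, and calculate 2^(−ΔΔCt) across three independent transfections. A consistent 0.20 would mean 80% depletion of the long transcript.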